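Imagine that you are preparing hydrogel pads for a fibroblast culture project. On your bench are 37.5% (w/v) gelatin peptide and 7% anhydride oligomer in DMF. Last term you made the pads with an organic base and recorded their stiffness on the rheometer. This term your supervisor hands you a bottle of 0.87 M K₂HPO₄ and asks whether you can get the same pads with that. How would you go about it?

Start with only two of your three liquids. Put 240 microlitres of peptide in a tube and add 60 of phosphate. You will see a white precipitate, probably because the salt is briefly so concentrated in one spot that it drives peptide out of solution.

Now comes the part I most want you to remember. Mix that tube thoroughly for at least thirty seconds, and hold it up to the light. If you see any haze, keep going. The solid redissolves, and you can afford to wait because nothing is cross-linking yet. Once it is clear, you have a uniform solution of 30% peptide in 174 millimolar phosphate.

Only now do you add 300 microlitres of oligomer. Start your clock, vortex for five seconds and fill the mould straight away.

Why not combine all three, as you could with the organic base? Because the anhydride will not wait for the precipitate to disappear. It builds a network in an uneven mixture, and you get a soft, uneven pad. Could you slip the phosphate in last? We would expect the same trouble, since the reaction is already under way. Could you stop pipetting when it turns cloudy? Then you lose base that keeps your amines unprotonated and able to react. And read the label, because tripotassium phosphate makes weaker gels even in the right order.

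Your pads will take something like three times as long to gel, so run a time sweep or sacrifice one to find your own timings. Afterwards, wash them and compare them with organic-base pads for swollen storage modulus, water content and dry mass corrected for salt. They should be broadly alike, but this has not been widely tested, so do make the comparison. Whenever you change the gelatin or raise a concentration, check again that the white solid disappears.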